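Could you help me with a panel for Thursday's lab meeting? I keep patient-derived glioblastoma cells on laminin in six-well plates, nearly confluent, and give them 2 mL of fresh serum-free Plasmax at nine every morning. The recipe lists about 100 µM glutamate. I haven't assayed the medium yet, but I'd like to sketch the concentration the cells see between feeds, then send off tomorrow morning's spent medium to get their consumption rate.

Sketch a brief pulse, since these cells can import glutamate very quickly. Draw 100 µM at nine, an interpolated 30 to 60 µM at ten, and near zero from noon through the remaining 21 hours.

Tomorrow's sample will probably just tell you how much you supplied, understating the rate about eightfold or more. Collect at 0, 0.5, 1, 2, 3, 6 and 24 hours instead, correct against cell-free wells, and take the rate from the initial straight decline. Findings vary between labs, so label your sketch provisional until those samples confirm it.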